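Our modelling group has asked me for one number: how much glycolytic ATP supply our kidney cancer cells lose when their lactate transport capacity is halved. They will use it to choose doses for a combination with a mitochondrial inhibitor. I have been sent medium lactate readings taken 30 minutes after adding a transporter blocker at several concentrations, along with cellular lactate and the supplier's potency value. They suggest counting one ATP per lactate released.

Readings like these arise when lactate made in the cytoplasm crosses the membrane with a proton, at a rate set by permeability and the gradient. Just after dosing, permeability drops and some lactate stays inside. That steepens the gradient, and release may recover. Converting an early dip into ATP could hand the modellers an energy shortage that doesn't exist.

Can I assume zero loss, then? No, because the literature is divided. Recovery is largely complete in pancreatic cancer lines, yet breast cancer and osteosarcoma output can stay reduced, and mouse T cells tolerate lactate poorly. I'll test ours, including their response to added L-lactate.

1. I need the dose that really halves permeability, which the supplier's value won't tell me. With drug present throughout, I'll give cSNARF1-loaded cells 30 mM lactate for five minutes, then withdraw it abruptly while recording calibrated intracellular pH (pHi). Permeability is β × initial dpHi/dt divided by [H⁺]in[lactate]in. Here β is intrinsic buffering capacity from stepwise ammonium removal, and loaded lactate is 30 mM × 10^(pHi − bath pH). I'll repeat this after overnight exposure.

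2. I need sustained production. I'll collect early and late samples across 16 hours in strongly buffered medium, keeping cell number, volume and initial pH equal, and fit the slope once it settles.

3. I need pHi and medium pH at each dose. Either the drug or souring medium could acidify the cells, and 0.1 unit can take away around 20% of flux. If pHi shifts, I'll construct a drug-free flux curve by varying medium pH and report that contribution separately.

4. I'll graph relative sustained flux against relative permeability and read the value at one half. Near one means compensation, while near one half, with pHi stable, supports an export limit.

Only that sustained flux gets converted to ATP. I'll warn them that it predicts neither growth nor the effect of near-total blockade.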